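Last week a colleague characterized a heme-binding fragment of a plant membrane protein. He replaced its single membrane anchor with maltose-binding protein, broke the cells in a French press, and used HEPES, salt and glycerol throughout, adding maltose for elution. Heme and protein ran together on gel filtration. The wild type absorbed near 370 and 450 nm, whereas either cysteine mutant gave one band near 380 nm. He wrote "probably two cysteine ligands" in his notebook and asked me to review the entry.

A hasty assignment can miss a cysteine ligand when the protein has been purified in detergent. The detergent may displace one thiolate while leaving heme attached, so that the wild type already resembles its mutants. For an anchored construct, I would therefore ask for preparations in both Triton X-100 and another detergent.

That concern does not apply to this entry. His construct has no anchor, the cells were broken mechanically, and none of his buffers contained detergent. His routine reading is appropriate, and I see no reason to repeat the purification.

The split Soret band suggests two thiolates. Its collapse to one band after either substitution fits a role for both cysteines, and coelution supports the heme being bound to the protein. He should now add imidazole to aliquots of the mutants, looking for bands near 360 and 421 nm from the remaining thiolate, and submit the wild type for electron paramagnetic resonance.

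I approved the entry as written. Whether the two ligands come from one subunit remains open, because these mutations cannot decide that.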